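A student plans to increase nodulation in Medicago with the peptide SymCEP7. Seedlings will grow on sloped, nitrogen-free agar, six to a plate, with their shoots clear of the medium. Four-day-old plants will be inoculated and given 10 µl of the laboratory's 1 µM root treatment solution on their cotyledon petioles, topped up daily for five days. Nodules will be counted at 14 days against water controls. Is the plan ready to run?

The concentration was chosen for one route of entry and is being used for another. An applied dose includes an allowance for whatever is lost on the way to the target. Shorten the journey, and the same solution may deliver far more than intended.

SymCEP7 acts through CRA2, a receptor in the shoot vasculature. Applied to roots, most of the peptide stays outside the endodermis, the cell layer that encloses the root's vessels. A petiole droplet avoids this barrier, which probably explains why shoots need so much less. One might expect a surplus to be harmless, but for unknown reasons this peptide inhibits in excess. The student should expect fewer and later nodules than with water, and might mistake a promoter for an inhibitor.

The plan therefore needs a different dose. On petioles, SymCEP7 promotes nodulation from 10 pM to 10 nM, has no detectable effect at 100 nM, and inhibits at 1 µM. Run tenfold dilutions from 1 µM to 1 pM alongside water, with about 24 plants each and 10 nM as the positive control. Add an earlier count to reveal delay. Keep the proposed start: although roots need about 48 hours of pretreatment, shoot dosing works when begun at inoculation, and limited evidence indicates that the next day is too late.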